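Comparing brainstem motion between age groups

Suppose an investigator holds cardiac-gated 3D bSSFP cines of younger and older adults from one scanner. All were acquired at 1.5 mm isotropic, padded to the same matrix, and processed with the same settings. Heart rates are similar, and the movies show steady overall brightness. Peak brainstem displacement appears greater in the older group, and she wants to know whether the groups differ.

An ordinary two-group comparison is appropriate. Phase-based optical flow can overestimate motion when voxels exceed about 1.8 mm, possibly because intensity changes in mixed voxels resemble movement. Here both groups were acquired at 1.5 mm, so voxel size does not explain their difference, and no resolution adjustment is needed.

Take one peak value per participant from the same anatomical region, with the usual masking of motion beyond 1.5 voxels. Compare the groups using Welch's t-test, and report the mean difference in apparent displacement, in millimetres, with its 95% confidence interval.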